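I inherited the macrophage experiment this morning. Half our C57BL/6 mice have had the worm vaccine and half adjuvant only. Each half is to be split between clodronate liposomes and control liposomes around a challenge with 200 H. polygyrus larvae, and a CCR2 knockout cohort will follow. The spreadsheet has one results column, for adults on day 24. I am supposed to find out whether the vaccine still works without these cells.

Will everyone reach day 24? Larvae tear back into the lumen around days 7–9, and mice short of monocytes can die then with intestinal bleeding. Among knockouts, I could lose the unvaccinated group while the vaccinated ones live and clear their worms. With clodronate, I should allow for losing over half even after vaccination. The evidence is slim, and our colony may differ.

So I need a small pilot covering unvaccinated knockouts and depleted mice that are unvaccinated, vaccinated or uninfected. I'll agree humane endpoints with the vet, watch weight, colour, posture and stool blood through days 6–10, and necropsy casualties. If there are deaths, I'll take vulnerable groups and their comparators on days 5–6, accepting that this is too early to show expulsion.

A factorial analysis needs every group, so my main estimate will be vaccinated impaired minus vaccinated intact burden, with its confidence interval. Intact adjuvant controls will show that infection took. I must also confirm intestinal depletion and look for live worms in the wall.

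I'm adding survival columns now. A dead mouse never gets a zero.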